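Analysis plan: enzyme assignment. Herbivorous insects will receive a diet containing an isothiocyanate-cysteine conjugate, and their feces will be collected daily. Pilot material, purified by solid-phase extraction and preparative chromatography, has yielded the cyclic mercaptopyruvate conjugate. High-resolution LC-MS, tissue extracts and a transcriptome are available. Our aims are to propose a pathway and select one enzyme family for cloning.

The primary analysis will use fresh, unpurified extract, with precursor-free diet controls. Purified material cannot establish transamination, since a nitrogen-retaining 4-amino analogue can turn into the mercaptopyruvate (hydroxy) form during workup. We will search for an earlier reversed-phase peak 0.984 Da below the hydroxy form.

Because the precedent is limited to sulforaphane in a single beetle species, we will check conversion ourselves by sampling every cleanup stage and repeatedly injecting any isolated amino fraction.

Nitrogen will be traced by feeding the [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton shift will indicate retention, and a three-dalton shift loss. Assignments will use retention time and accurate mass, since the labeled products share a nominal mass and the amino form's ³⁴S isotopologue can overlap the cysteine conjugate.

Retention of ¹⁵N will direct us toward enzymes that oxidize amino groups. Absence of the amino form from fresh samples and brief incubations, together with keto acid dependence, will direct us toward aminotransferases. Oxygen and keto acid requirements will be tested before cloning. We will report that hydroxy amounts may include converted precursor and that parallel routes remain possible.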